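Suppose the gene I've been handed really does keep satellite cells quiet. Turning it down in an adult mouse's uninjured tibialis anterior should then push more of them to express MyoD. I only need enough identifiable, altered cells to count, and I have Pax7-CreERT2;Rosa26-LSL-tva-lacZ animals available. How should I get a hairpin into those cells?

I'd be wrong to write off RCAS for liking dividing cells. By tail vein, it labels enough TVA-expressing satellite cells here to read a knockdown. Whether they're resting on entry is an open question, and it doesn't perform alike in every lab. I'll therefore dose a few mice, with and without TVA, with titered control virus, maintaining EdU throughout and for several days more. At three weeks I want countable labeled Pax7+ cells, receptor dependence and mostly no EdU. With all three, I go ahead. With fewer, I breed a conditional knockout.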